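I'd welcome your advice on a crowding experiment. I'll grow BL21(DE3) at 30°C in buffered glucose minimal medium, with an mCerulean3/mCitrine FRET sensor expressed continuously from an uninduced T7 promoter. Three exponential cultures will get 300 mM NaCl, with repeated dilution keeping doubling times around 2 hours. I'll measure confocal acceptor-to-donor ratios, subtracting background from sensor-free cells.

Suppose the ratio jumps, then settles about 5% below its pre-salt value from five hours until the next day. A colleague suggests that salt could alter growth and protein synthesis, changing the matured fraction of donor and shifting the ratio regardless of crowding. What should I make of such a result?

Your colleague's mechanism exists, but consider how it reaches the ratio. A sensor with an immature donor contributes neither donor emission nor FRET, so donor maturity largely cancels. What remains is direct excitation of its mCitrine, which is weak with violet excitation around 405 nm.

As a rough estimate, with a one-hour maturation half-time, slowing doubling from 1.5 to 2 hours raises the mature donor fraction from 60% to 67%. If direct excitation supplies a tenth of the acceptor signal, the ratio falls about 1%. Slower growth also matures more acceptor, pushing the ratio upward. With unchanged crowding, you would therefore expect a nearly unchanged ratio. Continuous expression and a lasting plateau also argue against an induction transient.

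Acidification could dim mCitrine, but its pKa is near 5.7, well below the cytoplasmic pH of steadily growing, buffered cells.

I would read the jump as compression from water loss, and the 5% undershoot as probably a real, modest decrease in the effective crowding felt by the sensor, though not necessarily in total macromolecule concentration. Maturation is unlikely to explain most of it. To address your colleague directly, block translation in pre-salt and adapted samples and let maturation finish. I expect the gap to persist.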